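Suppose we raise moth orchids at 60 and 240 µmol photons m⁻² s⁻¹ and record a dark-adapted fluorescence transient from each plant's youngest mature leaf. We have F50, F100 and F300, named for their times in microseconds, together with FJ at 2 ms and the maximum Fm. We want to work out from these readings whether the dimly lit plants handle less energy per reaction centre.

Independent centres close exponentially. Since 50–100 µs is one fifth of 50–300 µs, their expected fractional rise is

WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5).

Connected centres pass excitation onward, lowering the observed rise, W = (F100 − F50)/(FJ − F50), to

W = WE/[1 + C × VJ × (1 − WE)],

where VJ = (FJ − F50)/(Fm − F50). Rearranging gives the curvature:

C = (WE − W)/[VJ × W × (1 − WE)].

In this model, sharing divides the initial slope by 1 + C, so multiply each trace's standard JIP-test fluxes per centre by its own 1 + C. Growth light can change C enough to reverse the comparison. The model remains debated, so test corrected and uncorrected fluxes together.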